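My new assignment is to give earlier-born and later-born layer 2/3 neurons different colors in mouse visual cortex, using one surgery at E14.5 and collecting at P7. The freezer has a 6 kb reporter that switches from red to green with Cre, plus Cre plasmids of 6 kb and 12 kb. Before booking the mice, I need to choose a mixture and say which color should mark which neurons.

My first thought was that a big plasmid would dilute away and mark only the early, deep cells. That gets the direction wrong. Big DNA seems to stall near the ventricular surface, where progenitors will make later neurons that overtake their predecessors. Small DNA also reaches cells already departing.

So I want the 12 kb Cre, since matching lengths would work against the separation I need. Green should be later-born and higher, with red earlier-born and lower.

I'll check supercoiling on an uncut gel, keep the tubes cold, and mix 2 µg/µL reporter with 15–25 ng/µL Cre. Comparing doses between hemispheres will let me approach equal color counts. Going near 150 ng/µL could cost me all the red and dim the green.

I'll compare pial distances within each brain, counting each mouse once. I expect heavily overlapping bands, with means perhaps 30–40 µm apart. That estimate has little data behind it and can't be calculated from length, so I need a pilot, including a size-matched fluorescent pair and a color swap.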